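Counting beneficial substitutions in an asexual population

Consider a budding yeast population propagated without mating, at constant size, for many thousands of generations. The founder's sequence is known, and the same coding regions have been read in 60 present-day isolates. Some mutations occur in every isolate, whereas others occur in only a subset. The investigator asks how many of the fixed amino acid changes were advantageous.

Subtract the expected non-adaptive substitutions from the total:

a = kA − kS × PA/(PS + 1).

Here k counts fixed changes, P counts polymorphisms in a chosen frequency window, and A and S label non-synonymous and synonymous changes.

The window matters greatly. Using 15–75% seems cautious, but without recombination, sweeps fix weakly deleterious mutations too. High-frequency variants record this relaxed constraint, so excluding them tends to exaggerate adaptation. Competing beneficial mutations also linger at high frequency, however, and including those depresses the estimate. The regime must therefore be identified first.

1. Tabulate pA(i) and pS(i), the numbers of derived variants found in exactly i isolates.
2. Form low (i = 1–8), medium (9–45) and high (46–59) classes, corresponding to boundaries of 15% and 75%.
3. Within each, find R = ΣpA/(ΣpS + 1). Obtain WA and WS by averaging i × pA(i) and i × pS(i) over every i, including empty ones.
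4. Compute D1 = R(low) − R(medium), D2 = WA(medium) − WA(high), and D3 = 2WA(high) − WA(medium) − WS(high) × R(all polymorphisms).
5. Bootstrap whole sequences. Take percentile intervals for D1 and bias-corrected accelerated intervals for the others.

A clearly positive D1 shows susceptibility to hitchhiking. If the 15–75% estimate is also positive, supporting sweeps, use i = 9–59. The benefit is less certain when D3 is large too.

With D1 near zero, D2 negative and D3 positive, clonal interference dominates, so use i = 9–45.

With D2 strongly negative and D3 at or below zero, background selection dominates regardless of D1. Both windows may underestimate severely. Consider asymptotic McDonald–Kreitman extrapolation, which corrects for deleterious but not beneficial polymorphisms.

Always present both estimates with their counts. These rules rest on simulations of short, fully linked sequences and give directions of bias, without calibrated thresholds or correction factors. Recombination, synonymous selection and demographic change are untested, and bottlenecks might imitate clonal interference.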